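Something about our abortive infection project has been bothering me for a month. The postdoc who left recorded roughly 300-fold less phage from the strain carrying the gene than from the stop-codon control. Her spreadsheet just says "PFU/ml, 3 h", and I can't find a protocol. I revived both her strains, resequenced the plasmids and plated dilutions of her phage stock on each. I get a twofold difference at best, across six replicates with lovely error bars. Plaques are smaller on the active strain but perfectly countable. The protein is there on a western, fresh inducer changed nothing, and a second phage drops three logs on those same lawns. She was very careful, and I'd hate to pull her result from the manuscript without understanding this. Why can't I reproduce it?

You're probably measuring different things. "PFU/ml, 3 h" sounds like phage yield from a liquid infection, whereas you're measuring the chance of forming a plaque. A defense that cuts output sevenfold per cycle gives roughly 300-fold over three cycles, yet can still allow the small plaques you see. Plating would then understate protection however well your replicates agree.

Infect both induced strains at OD600 0.3, using MOIs of 0.001, 0.01 and 0.1 since hers is unknown. Sample at 0, 1, 2 and 3 hours, spin, filter and titer everything on the stop-codon strain. Compare yields before the control plateaus, since inhibited phage can then catch up. Her control titers may help you identify the matching MOI.

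If the gap returns, keep her result, labeled as yield, beside your plating data. If not, compare burst sizes in a one-step growth experiment and ask her for the conditions before pulling it.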